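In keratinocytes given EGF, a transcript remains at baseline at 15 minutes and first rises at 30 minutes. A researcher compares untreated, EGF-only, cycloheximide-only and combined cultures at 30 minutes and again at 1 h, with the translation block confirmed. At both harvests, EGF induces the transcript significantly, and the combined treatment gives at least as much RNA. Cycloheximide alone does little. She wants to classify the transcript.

**When can apparent resistance to cycloheximide mislead?**

It can mislead when measured only well after induction begins, because an initially suppressed transcript may have had time to catch up.

**Does that apply here?**

No. Her 30 minute harvest coincides with the first rise, so there was no earlier induction in which suppression could hide. Resistance also persists at 1 h.

**What should she conclude?**

She should call the transcript immediate early, as usual. Inhibition is below the conventional 20% cutoff from onset, and any superinduction fits that class. No additional harvest is needed.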